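Half an hour in a customary dose of gentamicin may leave some Bordetella alive outside a macrophage. The uptake assay treats every survivor as engulfed, so these few can swamp the real count. Whenever a readout cannot tell a compartment from its surroundings, the surroundings get added to the total.

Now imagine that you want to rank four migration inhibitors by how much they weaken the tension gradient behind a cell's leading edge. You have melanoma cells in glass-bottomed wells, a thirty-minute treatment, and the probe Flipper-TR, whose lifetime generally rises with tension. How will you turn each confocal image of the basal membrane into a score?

Ask what else your optical section contains. At the outline it includes unattached upper membrane, your equivalent of the outside bacteria. On glass, that reads about 0.25 ns higher than adhered membrane, which is probably why the outer 1–2 µm stays high even when actin is arrested. Score edge minus centre, and a fully effective drug could look mediocre.

The microbiologist can raise the dose, but you must exclude by position. Take the rim's width from where retracting-edge profiles flatten, trying 2–3 µm first. Drop that much from the front, and fit the long, roughly linear decline out to 10–12 µm. That slope is your score, with one window for all four drugs and the control.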